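Harvesting a gel dome is meant to collect the organoids grown from cells plated in it. With pheochromocytoma, an adrenal tumour, cells migrate out and organoids form on the surrounding floor. Taking only the dome misses them, so the whole well must be inspected.

Dissecting a crab's pericardial organs is meant to collect their stored hormones. One molting hormone, however, sits in small regions that readily tear off, and their loss can pass for secretion. In both jobs, the target concentrates in a place that collection misses.

Consider a worked case.

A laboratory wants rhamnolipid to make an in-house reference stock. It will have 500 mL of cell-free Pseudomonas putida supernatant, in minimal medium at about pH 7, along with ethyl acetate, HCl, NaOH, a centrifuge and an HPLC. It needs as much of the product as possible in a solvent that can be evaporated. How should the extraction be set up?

The clear solvent layer corresponds to the dome, or the dissected organ. The overlooked place is the interphase beneath it, probably a mat of proteins and peptides holding product. More than 98% of the rhamnolipid can leave the water without most of it reaching the solvent, so the harvest can be poor while appearing complete.

Unlike a hormone's anatomy, this hiding place can be shrunk. It is heavy at pH 1, slight at 3, moderate at 6 and heavy at 8. Save some supernatant, adjust the rest to pH 3.0, and reverse any overshoot. Add 100 mL of ethyl acetate, shake for 30 minutes at about 250 rpm, and centrifuge. Record the phase volumes and calculate recovery from the rhamnolipid found in the solvent, keeping any interphase until the amounts are reconciled.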